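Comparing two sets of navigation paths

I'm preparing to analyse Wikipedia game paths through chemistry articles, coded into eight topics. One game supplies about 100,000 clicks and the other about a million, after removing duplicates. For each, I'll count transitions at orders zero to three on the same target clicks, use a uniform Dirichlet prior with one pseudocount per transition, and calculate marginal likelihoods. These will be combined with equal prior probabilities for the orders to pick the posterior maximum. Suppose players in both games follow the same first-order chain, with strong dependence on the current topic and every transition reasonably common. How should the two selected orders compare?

With eight topics, your models of orders zero to three have 7, 56, 448 and 3,584 free parameters. Because you score them on the same target clicks, their marginal likelihoods are directly comparable. Order zero should lose heavily, since it discards the strong dependence on the current topic, so the real contest is between order one and the higher orders.

You might worry that equal prior probabilities leave the extra parameters unpenalised, especially in the larger game. But the marginal likelihood averages over parameter values, so a model pays for spreading its prior over possibilities the data don't need. Moving from order one to order two adds 392 parameters. When the chain is truly first order, fitting noise gains about half a natural-log unit per parameter, or roughly 200 in total, regardless of sample size. The complexity cost is roughly a thousand log units at 100,000 clicks and grows with more data. Chance fluctuations in the gain are only around 14 units, nowhere near enough to close that gap.

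The pseudocounts could matter if most histories were barely observed. Even your smaller set averages about 1,600 clicks per second-order history and 200 per third-order history, against eight pseudocounts each. Some histories will be thinner, but with every transition reasonably common, the prior won't reverse the ranking. A larger dataset can reveal weak memory that a smaller one misses, but under your supposition there is no additional memory to find.

You should select order one for both games, with posterior probability essentially one in each. The million-click game should favour it more decisively in the log Bayes factors, without shifting the selected order upwards.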